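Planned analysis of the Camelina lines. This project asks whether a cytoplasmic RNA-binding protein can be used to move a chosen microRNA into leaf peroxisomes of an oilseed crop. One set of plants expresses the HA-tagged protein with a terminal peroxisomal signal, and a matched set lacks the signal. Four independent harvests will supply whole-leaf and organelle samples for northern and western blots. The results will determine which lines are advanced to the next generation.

The primary endpoint will be signal-dependent accumulation of the microRNA in peroxisomes. Fusion enrichment is unsuitable for selection because an HA-tagged carrier can work efficiently, and be plentiful in whole leaves, while giving almost no organelle band. Protein-specific antibodies do not necessarily recover that signal.

At each harvest, paired lines will be processed side by side, starting with about 20 grams of fresh, unfrozen leaves each. RNA and protein will come from the same preparation. A pair will be evaluable if both whole-leaf samples contain the microRNA and the organelle samples show similar recovery of hydroxypyruvate reductase.

A line will advance if the microRNA is consistently present in its peroxisomes and absent from those of its control, regardless of HA intensity. For supporting blots, a dilution series will set a higher peroxisomal load for the fusion than for the marker, and both loads will be stated. Lines showing neither cargo nor fusion will be recorded as unproven.

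These expectations rest on sparse Arabidopsis evidence, so the first harvest will check whether they hold in Camelina. RNA levels will not be converted into a percentage of protein imported.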